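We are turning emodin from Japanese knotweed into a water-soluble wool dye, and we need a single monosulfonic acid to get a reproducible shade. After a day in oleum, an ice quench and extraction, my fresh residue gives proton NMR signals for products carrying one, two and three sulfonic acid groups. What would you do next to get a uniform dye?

Stir the entire unneutralized residue in acetonitrile/hexane at room temperature for about three hours. Away from oleum, emodin's extra sulfonic acid groups come off again, and both the di- and trisulfonated forms end up as one monosulfonic acid, with no disulfonated remainder. Separating now would waste dye, and you do not need weaker oleum.

Evidence for this is narrow, so verify your batch by NMR at one and three hours, including both layers and any solid. Chromatograph when the polysulfonated signals are gone and the product has grown against an internal standard.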